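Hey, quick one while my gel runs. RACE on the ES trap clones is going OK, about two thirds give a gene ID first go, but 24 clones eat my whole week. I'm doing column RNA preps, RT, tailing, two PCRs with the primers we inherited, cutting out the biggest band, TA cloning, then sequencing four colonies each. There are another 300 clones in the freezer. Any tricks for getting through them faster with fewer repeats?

Drop the TA cloning and sequence the second PCR directly. Treat single bands with exonuclease I and phosphatase, then read with a vector primer about 80 to 100 bp from the splice junction in your solved clones. Different-length products from one transcript share that junction, so even smears often read well, and 40 or so clean host bases usually identify the gene. Save gel cutting and cloning for mixed traces.

Then move to 96-well plates, with plate or bead RNA preps, bead cleanup before tailing, and a multichannel. That cleanup matters because leftover primer and nucleotides interfere with tailing. Template-switching RT would remove the step altogether, so try it on eight clones you've already solved.

To cut repeats, check the inherited primers against your actual vector and look at the failed reads. Unspliced vector sequence calls for DNase treatment or a digest that cuts only the vector intron. Picking the biggest band may be selecting for those products, so sequence shorter ones too. If your primers sit in or before an IRES or long linker, splicing to a cryptic acceptor downstream might remove their sites. Test that on a few failed clones with the RT and both nested primers inside the reporter's coding sequence, near its start.

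Run all 300 once, keeping spare cDNA and a cell pellet, then batch the failures for splinkerette PCR on genomic DNA, which doesn't depend on expression. A plate a week is realistic once the cells are growing.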